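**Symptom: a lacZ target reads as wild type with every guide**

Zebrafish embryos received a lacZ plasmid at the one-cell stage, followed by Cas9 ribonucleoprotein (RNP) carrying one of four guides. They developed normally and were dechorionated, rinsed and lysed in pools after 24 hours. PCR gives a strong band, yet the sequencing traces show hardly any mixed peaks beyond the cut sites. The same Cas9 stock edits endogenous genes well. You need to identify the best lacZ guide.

Cutting and repair happen mainly in nuclei, while injected plasmid seems to remain largely in the cytoplasm. Your lysate contains both pools. If a fraction f of the template is nuclear and the remainder is intact, you see only f times the nuclear indel frequency. Rinsing cannot help, since the background is inside the cells.

**Remedy:** Prepare DNA from nuclei. Repeat the injections with roughly 3 fmol of RNP, double the amount for genomic targets. Keeping everything cold, crush 20 washed, dechorionated embryos in 20 µL of buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6). Centrifuge for 8 minutes at 10,000 × g and reserve the liquid. Take up the pellet in 200 µL of buffer, underlay 200 µL of 1 M sucrose in PBS, and centrifuge for 8 minutes at 5,000 × g. Repeat this cushion, digest the pellet with proteinase K, heat-inactivate, amplify with backbone primers and run TIDE.

**Check:** Evidence is sparse and f is unknown. Test the reserved liquid, which should show less editing than the nuclei.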